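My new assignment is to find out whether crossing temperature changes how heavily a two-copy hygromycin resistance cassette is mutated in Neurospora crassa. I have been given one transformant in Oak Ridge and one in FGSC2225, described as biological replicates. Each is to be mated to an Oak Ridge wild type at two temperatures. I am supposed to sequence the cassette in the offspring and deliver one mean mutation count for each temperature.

First I must establish, parent by parent, who can perform repeat-induced point mutation (RIP). I will read each rid sequence and look for clustered transitions in each parent's repeats after a pilot cross. FGSC2225 is Mauriceville, which has very little RIP, and an Oak Ridge mate will not supply it. Pooling these supposed replicates could halve my means. The effect on an engineered cassette is only inferred, so my pilot should include it. I will keep deficient genomes out of the averages and build the second replicate in a proven proficient host.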